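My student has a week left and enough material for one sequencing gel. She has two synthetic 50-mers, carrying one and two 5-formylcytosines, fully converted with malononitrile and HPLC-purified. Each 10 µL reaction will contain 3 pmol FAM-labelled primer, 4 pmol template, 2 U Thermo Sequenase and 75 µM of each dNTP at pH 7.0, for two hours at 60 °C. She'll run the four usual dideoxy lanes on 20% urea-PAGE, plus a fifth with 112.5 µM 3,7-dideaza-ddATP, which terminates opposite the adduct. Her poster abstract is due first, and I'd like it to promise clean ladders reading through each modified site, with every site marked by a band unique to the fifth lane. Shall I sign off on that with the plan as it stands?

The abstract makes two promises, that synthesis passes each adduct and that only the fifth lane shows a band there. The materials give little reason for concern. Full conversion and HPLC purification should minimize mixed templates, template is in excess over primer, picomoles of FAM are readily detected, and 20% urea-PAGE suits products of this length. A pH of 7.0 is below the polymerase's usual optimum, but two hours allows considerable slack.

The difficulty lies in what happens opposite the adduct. All five lanes share the same polymerase and dNTPs, so any stop that these produce at the adduct will appear in all five, whatever terminator is present. A single pause would thus break both promises, and two sites would compound the loss of longer products. That the analogue terminates at the adduct offers no protection against this.

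This argument exposes the risk, but cannot show that pausing occurs or how to relieve it. Those are empirical facts about the enzyme. Although the adduct is known for reading as T, Thermo Sequenase at neutral pH places either A or G opposite it, and strands receiving A tend to stall. Shifting the competition towards G reduces the shared bands. Some ddGTP also enters at the site, so even an improved gel need not show a band exclusive to the fifth lane.

The plan should not be approved unchanged. Every reaction should contain 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, with 1.125 µM ddATP and 4.5 µM ddGTP in their respective lanes. One reaction without terminator per template will show residual stalling. The abstract should propose locating the sites by fifth-lane termination above that background.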